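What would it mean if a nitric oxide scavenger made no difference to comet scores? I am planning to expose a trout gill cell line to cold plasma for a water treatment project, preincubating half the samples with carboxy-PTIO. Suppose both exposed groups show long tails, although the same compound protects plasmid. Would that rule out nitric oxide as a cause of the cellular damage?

Most people would compare those two groups and dismiss nitric oxide, but damage from the scavenger treatment could be hiding protection. Carboxy-PTIO applied in distilled water can give embedded human lymphocytes roughly 60% comet damage, with or without plasma. Results vary between labs and cell types, so treat this as a risk to check in gill cells. Score unexposed cells with buffer, vehicle and scavenger, matching your dose, incubation and embedding. If the scavenger-only sample stays at background, read your comparison normally. If it is high or absent, report nitric oxide's cellular role as undetermined.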